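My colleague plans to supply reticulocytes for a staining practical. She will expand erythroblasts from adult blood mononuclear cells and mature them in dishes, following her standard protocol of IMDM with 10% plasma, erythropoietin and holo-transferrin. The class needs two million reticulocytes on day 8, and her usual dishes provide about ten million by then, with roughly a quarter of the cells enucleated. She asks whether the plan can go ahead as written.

A hasty review would see the modest percentage and demand a new medium, mistaking it for a supply problem. Changing the base is worthwhile when such cultures give too few reticulocytes on day 8, since human plasma-like medium produces more cells and roughly doubles enucleation relative to IMDM. Here the routine harvest is already five times what the class needs, so there is no shortage to remedy. She should confirm the yield as usual, multiplying cell count by enucleated fraction, and proceed with her IMDM protocol.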